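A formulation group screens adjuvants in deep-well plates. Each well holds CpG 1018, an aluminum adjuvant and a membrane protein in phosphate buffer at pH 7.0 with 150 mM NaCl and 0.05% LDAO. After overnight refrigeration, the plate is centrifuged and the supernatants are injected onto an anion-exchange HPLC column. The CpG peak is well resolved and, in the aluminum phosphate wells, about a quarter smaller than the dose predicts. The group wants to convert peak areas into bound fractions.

Establish that CpG stays dissolved without aluminum before converting any peak area into binding. The reason follows from what reaches the column.

The dose T divides into dissolved CpG, S, adsorbed CpG, B, and otherwise lost CpG, P. Only S is injected, so

1 − S/T = (B + P)/T.

This equals the bound fraction only if P is zero. However, 0.05% LDAO can remove CpG even from clear, neutral saline, probably because its protonated fraction precipitates the oligonucleotide. Good chromatography cannot recover material left in the plate.

An aluminum-free well containing LDAO suffers its own loss, P₀. Using it as the reference gives

1 − S/(T − P₀) = (B + P − P₀)/(T − P₀),

which can err in either direction. You therefore need conditions without that loss.

1. Total the LDAO contributed by every stock.
2. Fill aluminum-free wells with CpG and no LDAO, the protein stock's carryover level, or 0.05%, at each intended pH. Process them like the screen.
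3. Quantify against standards and matched blanks. Divide each concentration by the detergent-free value to obtain recovery. If it is low, omit ingredients singly to identify the cause.
4. Reduce LDAO as far as protein solubility permits, or preadsorb CpG to aluminum hydroxide in about 2 mM phosphate. Recheck complete and stored formulations, since a few thousandths of a percent can matter with protein present.
5. Only where recovery is complete within replicate error, calculate bound fraction = 1 − sample concentration/control concentration and fit isotherms.
6. Measure each adjuvant's zeta potential without CpG. Negative aluminum phosphate should bind little, so suspect precipitation first for the missing quarter.

Precipitation at pH 7 is inferred, and some adsorption remains possible. Laboratories report mixed results, so let your own control wells decide.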